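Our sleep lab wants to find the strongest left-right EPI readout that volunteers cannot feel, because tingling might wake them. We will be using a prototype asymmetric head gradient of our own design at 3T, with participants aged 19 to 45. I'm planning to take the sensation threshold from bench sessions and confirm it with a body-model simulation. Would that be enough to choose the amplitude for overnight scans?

Measure it in the scanner too. On the Impulse head gradient at 7T, the left-right threshold falls far below both bench and simulated values. Whether your design behaves similarly is unsettled, so start by retesting a few bench volunteers, plus some young adults, at 300 µs, both at image-confirmed isocenter and 2 cm footward. That shift adds about 40 mT/m on the Impulse, making it your first option for headroom. Then find first sensation across ages 19 to 45 at your deepest overnight position, and set the readout below the lowest thresholds.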